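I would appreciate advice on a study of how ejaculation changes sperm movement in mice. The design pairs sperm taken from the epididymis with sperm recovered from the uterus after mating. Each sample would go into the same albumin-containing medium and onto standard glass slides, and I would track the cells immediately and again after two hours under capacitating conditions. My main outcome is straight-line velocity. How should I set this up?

Sort out the chamber surface first, because identical slides will not treat these samples alike. Albumin keeps most epididymal sperm free, yet around three quarters of fresh uterine sperm become tethered by the head for some or all of the time. Secretions from the male's accessory glands may be responsible. Counted tethered cells lower straight-line velocity, while excluding them restricts you to whichever cells stayed loose. Attachment also eases during capacitating incubation, although it remains common at two hours, so release could look like acceleration.

Apply 0.5% (w/v) agarose in purified water to slides and coverslips, leave them to dry overnight, and build chambers about 20 µm deep. To learn how much this helps in your hands, load one fresh uterine sample into both coated and standard chambers at that depth. Tally tethered heads among roughly 200 motile cells in each, and look for equally strong tail movement.

Provided the coating leaves few tethered and the beat intact, use it for both sources at both times, giving the attached percentage with every mean.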